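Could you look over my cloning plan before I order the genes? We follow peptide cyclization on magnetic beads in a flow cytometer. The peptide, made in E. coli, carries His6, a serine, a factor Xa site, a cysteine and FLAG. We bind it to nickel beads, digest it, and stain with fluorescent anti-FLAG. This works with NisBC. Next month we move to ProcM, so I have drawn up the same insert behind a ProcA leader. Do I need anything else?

Order a version with HA replacing FLAG, plus fluorescent anti-HA. Your tags are part of the enzyme's substrate. With highly charged FLAG beside the ring, a core that NisBC cyclizes can stay linear with ProcM, despite the right leader and ProcM's broad tolerance. The more neutral HA can rescue it.

Run both versions with and without ProcM, dividing digested by mock-digested bead fluorescence. Keep a tag whose ratio clearly exceeds its enzyme-free control. Evidence for this swap is limited to one reporter design, so compare tags again whenever you change synthetase.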